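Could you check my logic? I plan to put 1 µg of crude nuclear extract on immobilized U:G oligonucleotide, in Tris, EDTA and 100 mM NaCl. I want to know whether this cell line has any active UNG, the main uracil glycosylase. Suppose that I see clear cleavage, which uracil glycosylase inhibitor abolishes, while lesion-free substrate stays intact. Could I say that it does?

With an unpurified sample, I first ask whether its other ingredients could muffle the response. Dye tests on seawater, for example, can miss one kind of surfactant because an oppositely charged kind is present. Your assay is susceptible too. Without competitor DNA, extract activity tends to read low, especially above about 0.5 µg per well, probably because other proteins sit on the substrate.

To mislead you, however, that effect would need your claim to rest on a negative result or on the amount of activity. Yours rests on a positive. Covering the substrate can hide cleavage, but it cannot create cleavage that requires uracil and disappears with a specific inhibitor. Run the experiment as planned, and if it comes out that way, report that active UNG is present.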